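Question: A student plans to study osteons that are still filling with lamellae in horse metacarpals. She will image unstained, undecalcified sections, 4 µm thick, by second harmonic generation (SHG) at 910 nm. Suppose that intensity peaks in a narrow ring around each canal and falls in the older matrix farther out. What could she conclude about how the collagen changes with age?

Model answer: The comparison uses one signal across regions that differ in several respects at once. Intensity measures amount only if each unit of material yields the same detected signal. When its arrangement or its surroundings change, even the ranking of regions can be wrong.

Moving away from a forming canal, she passes from osteoid into mineralized bone. SHG requires ordered collagen molecules, which apparently need not be assembled into fibrils, and mineral may reduce the light detected. Reading the decline as a loss of fibrils with age could thus invert the truth. Taking the ring's inner edge as the mineralization front would also put that front too near the canal.

Indeed, in thin undecalcified sheep bone, deep unmineralized osteoid is brighter than adjacent mature bone while containing far fewer fibrils. That rests on little evidence, and mineral's role is a hypothesis, so for horses it is an explanation to test.

For now, she can conclude only that the younger matrix gives more SHG. She should map mineral on the very same section by backscattered electron imaging and align the two images on osteocyte lacunae, avoiding the canal margin, where osteoid may be invisible. A ring of deep osteoid should hold little or no mineral. She should then compare background-subtracted intensities in regions of similar lamellar orientation, keeping the mineralization gradient separate, and use transmission electron microscopy to learn whether the bright ring is in fact the poorer in fibrils.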